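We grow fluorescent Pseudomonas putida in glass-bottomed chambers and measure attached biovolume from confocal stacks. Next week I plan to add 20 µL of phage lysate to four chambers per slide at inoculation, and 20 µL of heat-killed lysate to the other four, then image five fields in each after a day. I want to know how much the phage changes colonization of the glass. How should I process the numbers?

Change the layout before you image anything. Heat-killed lysate can encourage biofilm, and a microscope will record that extra biomass just as a stain would. Measured against those chambers, a phage that promotes colonization could look inactive, while an inactive one could look protective.

1. On each slide, give three chambers live lysate, two equally diluted heated lysate, and three plain medium, all at 20 µL.
2. Keep acquisition settings and thresholds fixed. Average the fields within chambers, then the chambers within treatments.
3. Report the phage preparation's effect as 100 × (live − medium) / medium.
4. Give heated lysate its own result, 100 × (heated − medium) / medium.
5. Repeat on slides from independent cultures, and use those as your replicates.

Not every lab finds that heated stock matters, so check heated/medium for your strain. That is the factor by which your original design would have divided the fold change. You can still compare live with heated to ask what heating changes, but that comparison does not cleanly isolate infection.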